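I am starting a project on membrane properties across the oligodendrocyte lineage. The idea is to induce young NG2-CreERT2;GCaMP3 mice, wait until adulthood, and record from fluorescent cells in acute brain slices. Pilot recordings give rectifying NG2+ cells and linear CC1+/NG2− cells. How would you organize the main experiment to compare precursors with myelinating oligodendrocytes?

Your linear cells are probably still premyelinating. That profile precedes sheath formation, and maturing cells lose GCaMP3 brightness, so waiting longer is unlikely to put them under your pipette.

1. Label this group "differentiating" and report how you chose it.
2. Fill cells with biocytin and stain for myelin basic protein, requiring continuity with positive sheaths before calling any myelinating.
3. Obtain your myelinating group using a reporter verified to remain bright.
4. Because the brightness loss is only qualitatively documented, compare your recorded stages with those in anti-GFP-stained sections.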